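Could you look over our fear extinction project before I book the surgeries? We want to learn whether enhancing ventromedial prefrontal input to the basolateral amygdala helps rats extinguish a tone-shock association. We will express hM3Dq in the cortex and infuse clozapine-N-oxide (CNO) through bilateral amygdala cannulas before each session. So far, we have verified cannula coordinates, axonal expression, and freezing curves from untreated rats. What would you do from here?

The usual approach is to treat the infusion as activation because hM3Dq excites cell bodies, but terminals need not respond the same way. In slices of this pathway, provisionally expect to lose about a third of the evoked current. That expectation rests on little evidence, other labs' results are mixed, and the behavioral consequence is untested. Measure the direction before committing your cohort.

1. Inject a pilot group with channelrhodopsin and hM3Dq, and a control group with channelrhodopsin alone. Allow about six weeks for expression.
2. Make amygdala slices that lack the prefrontal cell bodies. Record at −70 mV in picrotoxin, adjusting the light for submaximal excitatory currents of about 100 pA. Deliver pulse pairs with a 50 ms interval every 30 seconds. Staining for c-Fos cannot replace this, because it does not measure release.
3. Obtain five minutes of stable baseline, apply 10 μM CNO, and average the last five minutes. Calculate 100 × (CNO − baseline)/baseline. Use a two-sided test, since the sign of this change decides the project.
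4. Divide the second amplitude by the first to get the paired-pulse ratio. If it climbs as the first current falls, release has probably decreased. Verify that CNO leaves both measures unchanged in controls.
5. Compare the groups' ratios before the drug. Expression alone might affect release, although support for that is weak.
6. Keep your activation design only if transmission increases. If it falls or stays flat, consider stimulating the terminals optogenetically or activating the cell bodies of retrogradely targeted neurons. Each requires validation and may engage collaterals.
7. For extinction, run receptor-expressing and control rats with either CNO or vehicle, giving four groups. Measure locomotion too, because terminal manipulations can alter movement and thereby distort freezing scores.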